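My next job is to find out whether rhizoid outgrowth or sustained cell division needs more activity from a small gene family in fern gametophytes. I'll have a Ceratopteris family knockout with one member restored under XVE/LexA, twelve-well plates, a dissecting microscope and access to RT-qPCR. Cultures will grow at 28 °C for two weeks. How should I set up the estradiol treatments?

I need to order two thresholds without knowing their position or separation. That only works if at least one treatment lands between them. A wide survey can step over both at once, while a tight one can sit in the wrong region altogether.

If I simply used 1, 10 and 100 nM, rhizoids and division might return together, and I'd report equal requirements that really differ. If neither returned, I might discard a usable line.

Moss gives me grounds to suspect both problems. There, XVE/LexA rescue can be graded wholly below 1 nM, with a factor of two separating developmental states, although some lines take 1 µM to induce fully. No cause is established, so those numbers are only a starting point for a fern.

I'll set up 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM and 1 µM, with matched solvent and wild type alongside. If the highest dose adds expression or rescue, I'll titrate between 1 nM and 1 µM before judging the line, then close in with twofold steps. RT-qPCR can tell me whether expression tops out below the summed wild-type family, but may not resolve the bottom of the series. The ranking will come from the lowest dose at which each process visibly resumes.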